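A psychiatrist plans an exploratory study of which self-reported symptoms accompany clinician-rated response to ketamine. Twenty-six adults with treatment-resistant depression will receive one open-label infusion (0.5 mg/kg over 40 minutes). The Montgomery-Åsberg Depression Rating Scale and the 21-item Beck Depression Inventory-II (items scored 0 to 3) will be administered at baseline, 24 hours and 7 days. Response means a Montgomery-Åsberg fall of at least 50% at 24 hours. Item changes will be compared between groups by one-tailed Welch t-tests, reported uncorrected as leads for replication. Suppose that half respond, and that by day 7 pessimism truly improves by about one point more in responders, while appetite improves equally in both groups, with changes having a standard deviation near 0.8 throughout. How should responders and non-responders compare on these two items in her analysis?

I picture a patient going through this week. She may feel dissociated or nauseated during the infusion, but that fades within hours, so her 24-hour rating should reflect mood rather than intoxication. By day 7 her benefit may be waning, and the Beck inventory's usual two-week window would reach back before treatment. That could dilute a change, so I would ask about the time since infusion. However, the supposed one-point difference is already the one remaining at day 7, so fading does not undercut it.

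She also has only four scores available per item, and I wonder whether such coarse, skewed data could manufacture a group difference. That would need severe skew differing between groups, or extreme outliers. Bounded changes with similar spread in two groups of 13 should keep Welch's false-positive rate near its nominal level.

The standard error is about 0.8 × √(2/13), or 0.31. A one-point difference gives an expected t near 3.2, against a one-tailed threshold of about 1.71.

I therefore expect responders to show significantly greater improvement in pessimism at day 7, with roughly 90 to 95% power. Appetite should show no significant difference, apart from about a 5% chance of a false lead. Pessimism would be a reasonable candidate for replication.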